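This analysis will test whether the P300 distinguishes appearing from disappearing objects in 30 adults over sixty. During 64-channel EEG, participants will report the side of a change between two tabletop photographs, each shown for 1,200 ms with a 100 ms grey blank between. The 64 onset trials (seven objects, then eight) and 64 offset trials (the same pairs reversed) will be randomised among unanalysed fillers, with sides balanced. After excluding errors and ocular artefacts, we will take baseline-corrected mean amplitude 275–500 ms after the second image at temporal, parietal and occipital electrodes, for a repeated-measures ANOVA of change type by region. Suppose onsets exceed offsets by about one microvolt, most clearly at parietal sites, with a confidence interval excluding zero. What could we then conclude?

Mean amplitude at 275–500 ms reflects target evaluation plus any overlapping visual activity. Since onset trials end with eight objects and offset trials with seven, object number could contribute. If change type were irrelevant, however, one extra object in an already cluttered scene should give only a small sensory difference, mainly early and occipital. Effects of number on attention and memory also largely level off by about four items. Producing a full microvolt, late and clearest parietally, would require implausible sensitivity to seven versus eight. Reversing the same pairs otherwise matches the scenes, and the blank gives both conditions a global transient.

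Timing deserves more weight. The P300 slows with age and may extend beyond 500 ms, so a later offset response could lower the window mean without having a smaller peak. The waveforms and reaction times would help separate these possibilities, but either is a P300 difference between change types.

The result would support the conclusion that the P300 distinguishes appearing from disappearing objects in these older adults, with about one microvolt more positivity for correctly detected onsets in this window. That is consistent with a processing advantage for onsets, whether through a larger or an earlier response. Claiming parietal specificity would require the interaction with region.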